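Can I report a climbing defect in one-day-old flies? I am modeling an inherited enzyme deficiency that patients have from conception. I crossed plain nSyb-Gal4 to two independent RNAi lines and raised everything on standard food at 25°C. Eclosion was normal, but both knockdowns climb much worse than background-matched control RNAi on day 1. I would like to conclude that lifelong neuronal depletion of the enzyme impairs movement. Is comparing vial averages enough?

Best answer: Yes. Compare each hairpin with the control using independent vials, and report effect sizes with confidence intervals. Poor day-1 climbing is a warning when knockdown is supposed to begin in adults. For example, Gal80-DD with trimethoprim lets some RNAi through at 25°C, so those crosses should develop at 18°C. Your cross has no repressor, and knockdown during development is part of the condition you are modeling. Stay at 25°C and keep your conclusion as worded, since it makes no claim about when the damage occurs.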